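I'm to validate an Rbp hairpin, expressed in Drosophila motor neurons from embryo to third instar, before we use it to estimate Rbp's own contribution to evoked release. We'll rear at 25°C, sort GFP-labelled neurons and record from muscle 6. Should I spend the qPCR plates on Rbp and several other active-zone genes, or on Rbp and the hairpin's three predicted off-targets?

We'll be altering one member of a working assembly and charging it with everything that follows. But functions that share supports tend to fail together. In HIV antibody mapping, a mutation that restores a sugar over one site also blocks antibodies to the site next door, so the first gets credit for both.

Rbp's neighbours are Unc-13, Cac and Rim, and release needs them all. If they decline, I'll overrate Rbp, and a search for sequence matches won't warn me.

In these neurons they do decline, possibly through coordinated regulation. Rbp RNAi roughly halves unc-13 mRNA, removes nearly as much Unc-13A protein as unc-13 RNAi does, and lowers cac and Rim too.

So the plates go to the active-zone genes. I'll measure all four transcripts against αTub84B and EF1α, with a matched non-targeting hairpin as control, and check decreases by staining. If a partner is down, I'll report the release defect as the result of a combined perturbation.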